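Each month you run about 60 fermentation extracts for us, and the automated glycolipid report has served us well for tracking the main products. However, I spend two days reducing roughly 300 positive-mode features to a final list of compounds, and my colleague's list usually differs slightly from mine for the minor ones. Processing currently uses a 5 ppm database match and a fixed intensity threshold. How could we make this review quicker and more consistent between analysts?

I'd group the features into compounds automatically before you review them, since many of the 300 will be adducts, isotopes and in-source fragments.

1. Group by coelution (start at 0.05 minutes), peak shape and mass differences, covering proton, ammonium, sodium and potassium adducts and dimers. MZmine or CAMERA can do this.
2. Match against a library of your agreed compounds using retention time as well as 5 ppm. Count exactly coeluting mono- and di-rhamnolipid ions with the same chains as one compound, provided your gradient separates genuine pairs. Dis can lose rhamnose in the source and monos can apparently gain it, so provisionally assign the mono if it dominates, and confirm against standards.
3. Replace the fixed threshold with signal-to-noise above 10 and area above five times the blank.
4. Review only new or ambiguous groups, using shared written rules and negative-mode MS/MS on a pooled extract, then add each decision to the library.

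Trial it independently on last month's batch. Any remaining disagreements will show which rules need tightening.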